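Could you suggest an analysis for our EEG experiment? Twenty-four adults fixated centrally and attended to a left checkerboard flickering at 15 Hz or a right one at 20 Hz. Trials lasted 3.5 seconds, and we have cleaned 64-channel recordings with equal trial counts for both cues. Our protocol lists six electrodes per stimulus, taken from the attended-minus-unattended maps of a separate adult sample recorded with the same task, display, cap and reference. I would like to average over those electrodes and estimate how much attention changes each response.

Use the six listed electrodes for each stimulus and run an ordinary paired comparison.

Electrode choice causes trouble when sites are picked because the flicker response is strongest there. That response usually peaks contralateral to the stimulus, while the attention effect can lie ipsilaterally, so even a peak found with conditions pooled can miss it. You would then need a cluster-based permutation test across the scalp. Your electrodes, however, were located from the attention difference itself, in different people under matching conditions. They already target what you want to measure, and using them is not circular.

1. Keep both electrode lists fixed, and preprocess as you did for the sample that defined them.

2. Drop the first 0.5 seconds of each trial to exclude the onset response. The remaining 3 seconds contain exactly 45 cycles of the left tag and 60 of the right.

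3. Detrend and Fourier transform each segment, keeping the complex coefficient F at each tag.

4. For each participant, condition and listed electrode, calculate evoked power as |mean(F)|², taking the mean over trials. If phase consistency also interests you, calculate inter-trial coherence as |mean(F/|F|)|. Then average each measure over the six electrodes.

5. Compare attended with unattended values using two-sided paired t-tests. The attended condition is attend-left at 15 Hz and attend-right at 20 Hz. Correct for the number of tests. With two tags and two measures, a Bonferroni threshold is .0125.

6. Take the square root of power to obtain amplitude, and calculate (attended − unattended)/(attended + unattended) for each person and measure. Report the mean with a confidence interval. These participants played no part in choosing the electrodes, so selection does not inflate the estimate.

Finally, show the attended, unattended and difference maps with your electrodes marked, so readers can see the distribution behind the planned test.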